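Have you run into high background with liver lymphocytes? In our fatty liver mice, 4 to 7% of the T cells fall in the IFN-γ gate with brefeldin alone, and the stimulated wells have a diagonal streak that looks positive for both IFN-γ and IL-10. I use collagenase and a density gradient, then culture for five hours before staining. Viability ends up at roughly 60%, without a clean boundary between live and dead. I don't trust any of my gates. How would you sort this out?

This is a common problem in fatty liver, and the likeliest cause is dying cells and autofluorescent macrophages leaking into your gate. A tight diagonal with a blurred viability boundary is typical. Real IFN-γ/IL-10 double producers exist, but usually form a cloud within the IFN-γ population. I'd work in this order.

1. Backgate the streak in your existing files and plot it against an unused channel. If it is bright there too, it is autofluorescence. If it sits at intermediate viability staining, suspect dying cells. Check compensation between the two cytokines as well.

2. Clean up the preparation. Perfuse with cold PBS, press the liver through a 70 µm strainer and skip collagenase, which T cells generally don't need. Remove hepatocytes at 50 g for three minutes, then pellet the remaining cells through 35 to 40% Percoll at about 700 g for 20 minutes at room temperature. Aspirate all the fat, move the pellet to a fresh tube and lyse red cells.

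3. Shorten the culture to four hours. Afterwards, use a titrated fixable viability dye in protein-free PBS, with a mixture of live and heat-killed liver cells to locate the boundary.

4. Block Fc receptors and gate on singlets, CD45 and TCRβ, dumping F4/80, Ly6G and CD19. Titrate both cytokine antibodies and keep them away from FITC and BV510, where autofluorescence is strong.

5. Separate out NKT cells, ideally with CD1d tetramer. They fall in a liver T cell gate and can make real IFN-γ without added stimulus.

For the next run, take one fatty and one chow liver, plus spleen. Include brefeldin-only wells, stimulated fluorescence-minus-one controls for both cytokines, and a well preblocked with unlabeled IFN-γ antibody of the same clone. Signal without the antibody is autofluorescence or spillover, signal that survives blocking is nonspecific, and signal that blocks is probably real and worth reporting.

If IL-10 remains ambiguous, sort the T cells and measure it in stimulated supernatants.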